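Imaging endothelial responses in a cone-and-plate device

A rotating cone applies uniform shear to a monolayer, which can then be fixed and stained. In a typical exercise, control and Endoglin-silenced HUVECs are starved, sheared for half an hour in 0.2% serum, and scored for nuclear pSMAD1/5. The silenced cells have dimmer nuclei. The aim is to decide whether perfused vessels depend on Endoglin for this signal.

Declaring Endoglin essential would mistake a need created by the medium for a property of vessels. Whatever device supplies the shear, dilute serum leaves little BMP9/10, magnifying the value of a co-receptor that captures them. Make 20% serum without starvation the principal condition, including for static dishes, and fix both groups at 30 minutes and 24 hours. Silenced nuclei should match controls early and be brighter late. Only a deficit that survives in rich medium supports a physiological requirement. This pattern is known only from limited culture work and needs confirming in vessels.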